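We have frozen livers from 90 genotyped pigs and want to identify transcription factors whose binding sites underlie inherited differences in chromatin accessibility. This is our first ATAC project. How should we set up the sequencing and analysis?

I'd make one bulk ATAC library from each of the 90 pigs, map accessibility QTLs, and ask which motifs the likely causal variants alter.

Pilot four to six livers first, because nuclei quality is the main risk. Dounce about 20 mg straight from frozen in cold buffer, clean the nuclei over iodixanol following Omni-ATAC, and tagment 50,000. Sequence shallowly, looking for nucleosomal periodicity, clear TSS enrichment and over 20% of reads in peaks. Then process batches of 8 to 12, balanced for sex, breed and family, repeating one liver throughout. Aim for 40 to 50 million pairs each, using paired 100 base reads to cover more heterozygous sites.

Impute array genotypes to sequence level, or add low-pass sequencing, because motif analysis needs the causal variants themselves. Align to Sscrofa11.1, filter with WASP, verify sample identities and count fragments in consensus MACS peaks. Map within 50 kb, adjusting for batch, ancestry and accessibility PCs. RASQUAL gains power from allelic imbalance, while a kinship mixed model is safer with many littermates.

Score both alleles of lead variants inside their peaks against clustered JASPAR motifs, with about ten matched, nonassociated peak variants each as controls. Check whether stronger motifs predict greater accessibility. HNF4, CEBP, FOXA and CTCF are good positive controls. Save adjacent tissue for RNA-seq to help distinguish factors sharing a motif.

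Hepatocytes will dominate this test and may mask immune or endothelial factors. To look for those, repeat it with both QTLs and controls restricted to each cell type's peaks, provided enough QTLs fall there. Liver single-nucleus ATAC from other pigs of similar age can supply the peaks.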